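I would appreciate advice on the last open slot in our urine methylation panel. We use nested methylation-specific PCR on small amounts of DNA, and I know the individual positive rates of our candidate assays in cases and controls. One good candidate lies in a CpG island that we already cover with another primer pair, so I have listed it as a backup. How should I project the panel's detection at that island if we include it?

Those positive rates come from sampling a handful of tumor molecules per specimen. Because urine DNA is broken up and conversion separates the strands into distinct templates, two assays on one island often find substantially different patients. Nesting cannot amplify a target that was missing, so your backup may add real coverage.

For counts a and b among N cases, compute the independent total, U = a + b − ab/N. Take the larger count as M and project M + 0.7(U − M), a modest reduction for shared shedding. Do this for controls as well, since the false positives will also add up.

Then try both assays on real specimens, favoring short amplicons in separate regions and on opposite strands. Let either make the island positive, and score it once using the stronger signal. Little evidence stands behind 0.7, so replace it with (C − M)/(U − M), where C is your observed combined count, and bootstrap patients for uncertainty. Award the slot if the gained cases outweigh the lost specificity, and check the panel cutoff again.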